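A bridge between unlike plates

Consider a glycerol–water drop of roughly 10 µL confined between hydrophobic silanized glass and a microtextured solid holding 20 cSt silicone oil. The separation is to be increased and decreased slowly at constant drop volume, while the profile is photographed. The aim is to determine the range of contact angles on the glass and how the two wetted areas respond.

Bridge data arise as the liquid accommodates a changing gap by altering its angles, moving its edges, or both. Between oil-free silanized plates, an edge stays pinned until it reaches an advancing or receding angle, then moves, producing a plateau.

With one plate infused, oil migrates along the bridge to the glass. The glass does not become slippery. Its angle range widens and the plateaus disappear, while its contact radius hardly changes. The infused end does most of the sliding at nearly constant angle. This holds with either plate uppermost. Pinning by an oil ridge and reduced surface tension from an oil cloak are candidate explanations, and may act together.

Assuming either dry or lubricated glass thus underestimates the range. Direct measurement captures the difference between the ends, though its predictions await comparison with those from dry angles. With oil present, locate both plate surfaces in each image, fit the profile near each, and record the angle through the liquid and half the footprint width. Report both quantities against gap, separately for each plate.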